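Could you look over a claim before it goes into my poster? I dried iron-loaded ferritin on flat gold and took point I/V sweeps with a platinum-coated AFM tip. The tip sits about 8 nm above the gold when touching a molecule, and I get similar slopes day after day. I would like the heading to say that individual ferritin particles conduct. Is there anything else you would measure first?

Measure vaterite and gold particles as insulating and conducting references before using that heading. Although tunnelling cannot span 8 nm, leakage can give repeatable slopes up to around 20 nm. Reports conflict, and some instruments lose the signal within a few nanometres, so test your own.

Keep your substrate, tip type, drying and settings unchanged, and plot near-zero-bias slope against measured contact height. Find where vaterite becomes indistinguishable from noise while gold still conducts strongly. If ferritin lies above that height, keep the heading. Otherwise, write that its current could not be separated from tip–substrate leakage.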